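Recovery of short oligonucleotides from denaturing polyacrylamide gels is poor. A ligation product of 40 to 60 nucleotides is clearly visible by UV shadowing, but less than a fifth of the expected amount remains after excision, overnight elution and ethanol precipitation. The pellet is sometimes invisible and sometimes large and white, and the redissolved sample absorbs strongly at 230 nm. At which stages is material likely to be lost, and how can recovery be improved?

Precipitation is the likeliest loss, followed by incomplete elution. The large white pellet and 230 nm absorbance suggest carried-over salt or urea.

1. Excise tightly with minimal UV exposure, crush finely, freeze and thaw. Shake overnight in three gel volumes of 0.3 M sodium acetate with 1 mM EDTA, then elute again for an hour.
2. Filter out gel fragments. Concentrate dilute eluates with butanol, because they precipitate poorly.
3. Add 20 µg glycogen and three volumes of ethanol, chill for an hour at −20 °C, and spin for 30 minutes at top speed.
4. Wash twice with cold 80% ethanol, respinning each time.

To locate the loss, shadow the spent gel and run equivalent fractions of eluate and final sample. If precipitation remains unreliable, use a C18 cartridge or an oligonucleotide cleanup column.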